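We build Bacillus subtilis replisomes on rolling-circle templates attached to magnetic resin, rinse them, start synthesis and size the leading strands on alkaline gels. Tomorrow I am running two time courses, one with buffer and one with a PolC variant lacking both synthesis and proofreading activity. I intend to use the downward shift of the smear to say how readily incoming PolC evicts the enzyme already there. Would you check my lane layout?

Add a third time course containing functional PolC at the variant's concentration. Extra polymerase might stabilize the helicase complex without evicting anything, which would push your smear upward or conceal a downward shift.

Compare the three at each time point. An equal rise with both proteins points to stabilization, while shorter products with the variant suggest exchange. Gels sum synthesis across pauses, however, so functional PolC can also gain length by filling vacated sites. Claim eviction only if variant products fall below the rinsed buffer control, which replacement after spontaneous departure cannot cause.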